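It is tempting to read a negative endotoxin test on worm culture medium as meaning "no bacteria". Yet the test responds to lipopolysaccharide, a surface molecule that mycoplasma lack, so these bacteria can be plentiful and unreported. Any assay keyed to one feature overlooks members of the class that don't have it.

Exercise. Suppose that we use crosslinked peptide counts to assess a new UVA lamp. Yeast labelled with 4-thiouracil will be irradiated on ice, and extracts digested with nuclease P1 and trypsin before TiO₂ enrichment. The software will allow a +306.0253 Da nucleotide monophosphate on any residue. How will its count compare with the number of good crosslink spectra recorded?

Solution. One signature is standing in for a whole family, so relatives without it will vanish from the total. The listed mass corresponds to lipopolysaccharide, and other adducts to mycoplasma. Expect an undercount, which could get an adequate lamp rejected. Here, though, the hidden material is something we want to keep.

The analogy cannot name the missing adduct. Limited evidence from yeast shows that, although P1 leaves monophosphates, a single nucleotide with two phosphates can be the largest class. It stays dominant after lambda phosphatase strips phosphate from proteins, indicating that both phosphates belong to the nucleotide. Add C9H12N2O11P2 (+385.9916 Da) to even this quick search, and judge the lamp on both forms together.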